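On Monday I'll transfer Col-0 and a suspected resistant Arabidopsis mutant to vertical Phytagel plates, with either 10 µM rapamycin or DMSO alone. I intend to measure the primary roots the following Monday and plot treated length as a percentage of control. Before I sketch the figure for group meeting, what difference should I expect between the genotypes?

I should expect little difference, even if the mutant is resistant. Wild-type inhibition on these plates ends after a day or two, so a week's growth will make Col-0 look nearly resistant too.

I'll therefore mark tips daily and divide each day's extension on drug by the same genotype's extension on DMSO that day. Steady ratios would justify totals, but I expect Col-0 to dip and return towards 1. If that dip is deep and repeatable enough to separate the genotypes, I'll try comparing both over the first two days and label the figure as an early response.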